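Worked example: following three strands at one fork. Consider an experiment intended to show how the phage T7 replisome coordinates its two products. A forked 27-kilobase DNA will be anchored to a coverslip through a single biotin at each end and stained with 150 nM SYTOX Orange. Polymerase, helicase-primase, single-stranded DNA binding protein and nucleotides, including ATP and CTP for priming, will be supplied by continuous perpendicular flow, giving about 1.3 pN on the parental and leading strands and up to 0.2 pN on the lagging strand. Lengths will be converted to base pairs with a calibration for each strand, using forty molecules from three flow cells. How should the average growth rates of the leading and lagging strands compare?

Each base pair unwound supplies one template nucleotide to each strand. With priming supported, lagging synthesis follows discontinuously, and its loops and unfinished fragments produce a bounded delay, with little effect on the slope over many kilobases.

Flow could alter fork movement, but 1.3 pN acting over roughly 0.34 nm contributes only about a tenth of the thermal energy per base pair, and is far below the roughly 15 pN needed for unzipping. The single biotins also allow twist to escape. Any small change in fork speed would reach both products.

Calibration matters more, because the strands are under different tensions. The lagging strand is less extended per base pair and may bind slightly less dye, so a shared conversion could make it appear slower by tens of percent. Separate calibrations address this, provided they use the same dye and flow and cover the lagging strand's range of lengths, since its drag increases as it grows.

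The average growth rates should therefore be equal within error when expressed in base pairs per second, and both should match the rate of parental DNA loss. The lagging strand will grow less in raw micrometres and show noisier, more intermittent traces.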